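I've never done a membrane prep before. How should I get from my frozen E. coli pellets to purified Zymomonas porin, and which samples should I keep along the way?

I would isolate the envelopes and test whether to remove the inner membrane before extracting the porin, assuming yours is His-tagged and exported to the outer membrane. Thaw the cells in 5 mL per gram of 20 mM Tris pH 8, 150 mM NaCl with DNase, 1 mM magnesium chloride and EDTA-free protease inhibitors. Lyse cold by sonication or three passes at 15,000 psi. Clear at 5,000 g for 15 minutes, then pellet membranes at 100,000 g for an hour in carefully balanced tubes.

Homogenise half the membranes in buffer with 0.5% sarkosyl, mix for 30 minutes at room temperature and ultracentrifuge again. Leave half untreated, since sarkosyl can make some foreign porins in E. coli hard to extract, even if it works in their native host. Extract both with 1% LDAO overnight at 4 °C and respin. Load the better supernatant onto nickel resin, wash with 20 mM imidazole, elute with 300 mM and finish by gel filtration, keeping 0.1% LDAO throughout.

Keep samples of lysate, every supernatant and pellet, flow-through, wash and eluates, noting volumes so you can load equivalent proportions. Run them boiled and unboiled, since folded porins often migrate differently without heating.

Try one pellet first, and discard nothing until you have seen the gel. Porin in the first low-speed pellet suggests incomplete lysis or inclusion bodies, the latter needing solubilisation in 8 M urea and refolding into detergent. If it appears in the sarkosyl wash or stays insoluble afterwards, skip that step and extract total membranes. If LDAO fails there too, try 5% Elugent or 1% SB3-14 before blaming misfolding. Test any tag cleavage first, as SB3-14 can inactivate TEV protease.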